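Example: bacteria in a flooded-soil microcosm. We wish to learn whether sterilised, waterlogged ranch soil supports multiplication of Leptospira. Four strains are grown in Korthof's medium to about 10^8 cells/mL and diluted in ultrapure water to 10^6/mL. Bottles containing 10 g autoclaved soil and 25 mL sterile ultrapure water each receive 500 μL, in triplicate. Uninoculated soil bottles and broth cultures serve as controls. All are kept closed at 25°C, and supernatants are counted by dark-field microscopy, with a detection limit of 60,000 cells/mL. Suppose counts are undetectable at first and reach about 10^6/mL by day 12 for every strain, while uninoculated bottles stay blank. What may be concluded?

Your starting numbers explain the early blanks. Each bottle receives 5 × 10^5 cells in about 25.5 mL, giving roughly 2 × 10^4/mL, which is below the detection limit. Reaching 10^6/mL is about a fiftyfold rise, or five to six doublings. Could cells merely have settled into the soil and later swum back out? Even if every inoculated cell returned to the supernatant, you would still be below detection, so redistribution cannot explain it. The blank uninoculated bottles also argue against soil debris being counted as leptospires.

The more serious alternative is that the cells fed on Korthof's medium carried in with them. However, you diluted the culture a hundredfold and then about fiftyfold again, so each bottle holds only 5 μL of the original culture, a dilution of roughly 5,000-fold. If full-strength medium supports roughly 10^8 to 10^9 cells/mL, that trace could support about 2 × 10^4 to 2 × 10^5/mL, even treating it as fresh when it is already partly spent. It would need a capacity of around 5 × 10^9/mL to explain your yield. Stored reserves might add a division or two, but not five or six. An inoculated water-only bottle would show this directly, though your conclusion doesn't depend on it.

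Autoclaving does set a limit on interpretation, because it removes competitors and predators and releases nutrients from the soil. Those changes could matter considerably in a field, but your question is explicitly about sterilised soil.

You can conclude that all four strains multiplied in this autoclaved, waterlogged ranch soil system at 25°C, with a net increase of about fiftyfold in the supernatant by day 12, and that the soil very probably supplied the nutrients. The counts omit any cells attached to particles, and they do not establish that the same growth occurs in unsterilised flooded pasture.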